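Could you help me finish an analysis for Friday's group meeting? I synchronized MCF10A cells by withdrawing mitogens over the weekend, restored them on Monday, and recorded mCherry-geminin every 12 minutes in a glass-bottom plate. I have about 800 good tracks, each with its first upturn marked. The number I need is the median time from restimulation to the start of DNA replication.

Take the median time from restimulation to upturn and provisionally add one hour. The upturn marks APC/C-Cdh1 inactivation. This roughly matches replication onset in cycling MCF10A cells, but after starvation it precedes detectable synthesis, so your raw median would be early.

Label that hour as an assumption on Friday, because the evidence is slim. Then repeat the movie, finishing with a 10–15 minute EdU pulse and immediate fixation during the wave of entry. Plot median EdU against time since upturn. Replace the hour with the time at which it climbs lastingly above G1 background.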